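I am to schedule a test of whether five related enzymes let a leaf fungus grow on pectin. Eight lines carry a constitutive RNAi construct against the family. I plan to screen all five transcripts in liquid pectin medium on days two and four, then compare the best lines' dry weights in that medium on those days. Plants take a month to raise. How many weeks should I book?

Selecting with one assay and testing with another makes me ask whether coverage will carry over, since anything that escapes can mask an effect. With these constructs, genes silenced in a flask can be fully active in a leaf, so a culture screen can misdirect a colonization study.

But that requires a change of conditions, and my screen and growth test share both medium and timing. The culture screen is sufficient, and I needn't raise plants. I'll book a week for cultures, one for qPCR and one for weighing, with three independent lines, wild type and empty vector in triplicate.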